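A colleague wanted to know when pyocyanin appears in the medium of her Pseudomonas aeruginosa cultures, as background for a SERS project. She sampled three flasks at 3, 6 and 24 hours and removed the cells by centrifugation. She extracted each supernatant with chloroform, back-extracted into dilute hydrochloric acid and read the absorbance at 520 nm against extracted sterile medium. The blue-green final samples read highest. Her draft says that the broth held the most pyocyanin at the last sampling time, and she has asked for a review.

Her conclusion follows from the measurement. There is a preparation in which a blue-green culture misleads, namely washed cells dried with silver colloid for SERS. Drying appears to liberate compounds still inside the bacteria, so even a normally secreted pigment can dominate after washing. That signal follows its own schedule and may be strongest in late exponential phase, well before the broth is deeply coloured.

Her assay involves no such release. The cells were removed before extraction, none were dried with silver, and the absorbance comes from pigment already in the medium. That is exactly the pool her question concerns, so agreement with the visible colour is expected.

She should finish in the normal way: subtract the medium blank, confirm that readings fall within the linear range, convert them using pyocyanin standards and correct for extraction volumes. She can then report the mean and spread across flasks at each time. No drying controls or extra early harvests are needed to support the statement, and I would approve it as a description of extracellular pyocyanin.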